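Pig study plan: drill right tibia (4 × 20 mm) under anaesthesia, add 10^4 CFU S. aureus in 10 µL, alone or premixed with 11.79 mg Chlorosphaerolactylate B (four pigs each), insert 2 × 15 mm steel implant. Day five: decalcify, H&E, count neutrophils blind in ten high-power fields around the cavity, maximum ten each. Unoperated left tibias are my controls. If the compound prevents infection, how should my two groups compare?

Each pig gets a score from 0 to 100. With bacteria alone, S. aureus should establish readily in damaged bone beside steel and keep recruiting neutrophils. By day five I expect pus around the cavity, with many fields reaching the cap of ten. If the compound prevents infection, that continuing stimulus will be absent.

Could drilling and the implant alone draw enough neutrophils to hide the difference? Sterile injury would have to keep most fields near ten cells on day five. Its neutrophil response peaks in roughly the first day or two, and the cells are short-lived. By day five, a clean cavity should be lined mainly by macrophages, fibroblasts and new vessels, with scattered neutrophils near clot and bone debris. Steel is fairly inert and adds little. Both groups also get the same hole and implant, so the surgical contribution is shared. It may lift the baseline, but it is unlikely to approach the response to an active staphylococcal infection.

The unoperated left tibias show what normal bone looks like, and should score near zero outside blood-forming marrow. Protected right tibias need not fall that low, because they are still healing. The comparison that tests the compound is between the right tibias of the two groups.

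I'll plot one total per pig, since the ten fields are subsamples of the same animal. With four pigs per group, complete separation gives an exact two-sided rank-test p of about 0.03. The cap will tend to understate the true difference, because infected fields can contain far more than ten neutrophils.

If the compound prevents infection, the treated pigs should have clearly lower counts, reflecting mild surgical inflammation, while the pigs given bacteria alone should score high, often at or near 100.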